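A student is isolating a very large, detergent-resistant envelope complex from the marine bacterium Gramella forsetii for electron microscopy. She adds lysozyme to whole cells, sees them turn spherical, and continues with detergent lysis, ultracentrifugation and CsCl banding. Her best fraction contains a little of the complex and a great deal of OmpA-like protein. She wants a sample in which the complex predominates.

**Most people would try a second gradient, so why might that disappoint?** Leftover peptidoglycan probably links the contaminants into big particles that follow the complex again. Spherical cells can still contain wall fragments.

**What should she change?** She should lyse with detergent, clarify, and pellet at high speed before digesting. She then incubates the resuspended material in detergent buffer with lysozyme (0.5 mg/mL) and EDTA (5 mM) at 37 °C for 15 minutes. Repelleting leaves released proteins behind.

**How can she check this lightly tested approach?** She can split a harvest, run both orders, and identify the dominant bands by mass spectrometry.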